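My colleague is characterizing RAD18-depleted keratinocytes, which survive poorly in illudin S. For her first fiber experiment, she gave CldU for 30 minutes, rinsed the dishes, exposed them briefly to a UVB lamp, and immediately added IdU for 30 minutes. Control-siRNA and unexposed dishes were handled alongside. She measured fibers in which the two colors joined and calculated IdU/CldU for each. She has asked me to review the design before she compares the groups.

The usual first choice is consecutive pulses with a ratio for each fiber, and here that choice is correct.

It becomes misleading when the damaging agent must be activated before it attacks DNA. With illudin S, for example, the effect on replication grows for hours after washout, and an early second label can miss a tolerance defect. That situation calls for about three drug-free hours before IdU, at the cost of continuous tracks.

Illudin S was used only in her survival work, however. The fiber dishes received UVB, which creates pyrimidine dimers as the light is absorbed. Those obstacles were already in place when IdU went in. A wait would sacrifice the pairing that lets each fork serve as its own baseline, and would allow some repair before the measurement.

She should keep her data and her analysis. After checking that unexposed ratios sit near one, she can compare the irradiated distributions across independent repeats. A larger drop after RAD18 depletion would support a role in fork progression on damaged DNA.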